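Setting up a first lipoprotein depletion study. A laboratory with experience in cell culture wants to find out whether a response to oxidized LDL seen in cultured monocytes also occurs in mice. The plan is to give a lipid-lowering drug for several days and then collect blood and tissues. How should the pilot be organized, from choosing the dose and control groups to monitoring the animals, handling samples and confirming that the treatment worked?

Start with a small study confirming that oxidized LDL falls, with ethics approval and your animal facility's help.

- Use LDL receptor knockouts after two weeks of Western diet, since normal mice have little LDL.
- Randomize five or six per group to vehicle or ezetimibe at 3 or 10 mg/kg daily by gavage for seven days. Include chow-fed controls.
- Check weight and behavior daily, calling the veterinarian at 10% weight loss and agreeing on humane endpoints beforehand.
- Collect EDTA blood before and after treatment, following a four-hour fast. Stain monocytes fresh, store plasma at minus 80°C with BHT to limit oxidation, and perfuse tissues before collection.
- Confirm that non-HDL cholesterol fell, but judge success by oxidized LDL per mL of plasma, using an E06 immunoassay for oxidized phospholipids. Heavier oxidation of the remaining LDL could offset the drop, though this is uncertain with ezetimibe. If oxidized LDL hasn't fallen, you may need to reduce oxidation too before interpreting an unchanged response.

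If the monocyte response changes, repeat using a switch to chow to exclude direct drug effects.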